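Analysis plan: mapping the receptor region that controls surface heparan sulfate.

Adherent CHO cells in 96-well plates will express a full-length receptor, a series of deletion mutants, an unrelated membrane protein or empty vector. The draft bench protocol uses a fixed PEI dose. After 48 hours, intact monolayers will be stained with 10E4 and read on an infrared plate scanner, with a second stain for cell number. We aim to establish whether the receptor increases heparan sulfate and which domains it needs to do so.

A quick ranking against empty vector could credit a domain with raising heparan sulfate when it only limits a loss caused by transfection. PEI binds heparan sulfate proteoglycans and promotes their removal from the surface. Constructs that oppose this will outscore both controls, and a fixed dose cannot reveal why.

1. **Delivery.** Every construct will be delivered with both Lipofectamine and PEI. The Lipofectamine comparison will be primary. Each plate will include untreated wells, and all wells will be processed together without trypsin.

2. **Signal.** We will subtract staining background, divide by the cell-number signal and take the median of replicate wells.

3. **Baseline.** Before examining any mutant, we will compare each reagent's empty-vector wells with untreated wells. This measures PEI-induced loss at our dose and time. Cationic lipids can engage proteoglycans too, so if Lipofectamine shifts the signal, we will move to electroporation or stable inducible expression. All later conclusions depend on this check.

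4. **Expression.** We will confirm similar surface expression across reagents with a probe that does not bind heparan sulfate.

5. **Estimation.** For each construct and reagent, R is its signal divided by the empty-vector signal. Reagent dependence is log(R with PEI) − log(R with lipid), reported with a 95% confidence interval across independent transfections.

6. **Interpretation.** A rise with both reagents that also passes untreated wells will count as support for higher resting levels. A rise confined to PEI that approaches untreated wells will be reported as PEI-dependent and suggestive of protection. Domains needed for that rise will be labeled accordingly.

7. **Limits.** The precedent for protection is narrow and largely qualitative, so we will not presume it occurs here. Any claim about endocytosis will require a direct internalization assay, because shedding or epitope masking could also reduce staining. Proteoglycan binding by a mutant will not be taken as proof of protection.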